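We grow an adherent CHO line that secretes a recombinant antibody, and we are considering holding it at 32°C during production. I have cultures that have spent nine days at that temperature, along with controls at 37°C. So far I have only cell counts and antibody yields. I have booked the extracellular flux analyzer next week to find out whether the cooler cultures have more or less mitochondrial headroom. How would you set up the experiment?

Most people would begin with one plate at 37°C, since identical conditions seem fair. In cool-adapted mouse adipocytes, however, that choice can obscure a raised FCCP maximum while preserving a raised basal rate, falsely suggesting that adaptation consumed the headroom. That evidence is from one laboratory and may not extend to CHO cells or 32°C, so test it directly.

Prepare two plates, each carrying both cultures, and run one at 32°C and the other at 37°C. Give each about 90 minutes without CO2 at its run temperature. Find the best FCCP dose for all four conditions, beginning at 1 µM.

Finish with rotenone and antimycin, and deduct the remaining rate from the initial and peak readings. Express both per unit DNA, because cell numbers will have diverged. Headroom is the corrected peak minus the corrected baseline.

Compare the cultures within each plate, then test whether culture and assay temperature interact for each measure. If the cooler cells lead in maximum only at 32°C, the standard run would have missed their gain.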